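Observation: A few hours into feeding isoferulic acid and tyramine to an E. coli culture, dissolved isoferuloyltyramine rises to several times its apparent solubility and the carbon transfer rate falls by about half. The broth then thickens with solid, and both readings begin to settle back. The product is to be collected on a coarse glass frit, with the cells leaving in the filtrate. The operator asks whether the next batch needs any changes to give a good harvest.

Action: Let the overshoot happen, and leave the next batch unseeded. Isoferuloyltyramine that precipitates by itself can filter well.

Adding crystals to suppress the peak is tempting. With the related feruloyltyramine, however, pure or crude seed lowers dissolved product but can clog the frit. It may help respiration recover, but it does not prevent the drop or raise titer. That evidence is slight, so check each product separately. Some related amides clog even unseeded.

1. Keep feeding while respiration recovers, which may take up to about five hours.
2. If it stays low and substrate accumulates, slow the feed early in a run, or harvest late in one.
3. Assay supernatant and whole broth, dissolving the latter's solids at pH 11. Precipitated product equals total minus dissolved.
4. Vacuum-filter fresh broth through 16–40 µm glass, because days of refrigeration can impair flow.
5. Wash with 2% HCl, dry, and check filtrate loss and purity by mass.

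Try seeds only if this fails, comparing filtration time and recovery with an unseeded control.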